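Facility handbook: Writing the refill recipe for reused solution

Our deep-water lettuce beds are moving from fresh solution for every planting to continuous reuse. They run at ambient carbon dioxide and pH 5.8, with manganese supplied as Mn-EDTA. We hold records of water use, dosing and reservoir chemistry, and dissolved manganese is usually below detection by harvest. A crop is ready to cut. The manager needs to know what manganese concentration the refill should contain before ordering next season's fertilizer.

Build the recipe on what the lettuce contains. Dosing to match reservoir decline treats all vanished manganese as crop demand, although the fraction missing from the plants spans zero to over half. Large losses are possible under our chelate and pH conditions, even when the other nutrients reconcile.

1. Assay newly mixed solution, then tally the initial charge, refills and pH reagents. Nominal concentrations may misstate the supply.
2. Collect whole plants and obtain separate dry weights and analyses for young leaves, mature leaves and roots. Older foliage can be two to six times as concentrated as new growth, and roots should never be presumed to explain a deficit.
3. Add up dry mass × concentration for these tissues and scale to the bed. This is the uptake figure on which the recipe depends. Divide it by total dry mass to get the whole-plant concentration.
4. Work out (uptake + final dissolved concentration × final volume) / total input for several elements, to distinguish losses from errors. Expect 90 to 110% for most. A shared deviation calls for checking volumes and drying, and a lone high value calls for checking the fresh mix. Log a deficit confined to manganese as unaccounted for, since its cause is not established.
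5. Choose a whole-plant target, guided by your analyses of healthy crops. Set refill concentration (mg/L) = target (mg/g) × dry mass produced per liter transpired (g/L), so that supply follows growth. Greenhouse lettuce at ambient carbon dioxide makes about 3 g/L, so an illustrative target of 0.05 mg/g gives 0.15 mg/L.
6. Increase manganese only when tissue results show a need. Lettuce can be adequately supplied despite an undetectable level in the water at harvest.
7. Repeat over successive crops and cut back elements that accumulate, because reuse can change both solution and tissue levels.

While tissue results are pending, regard depletion as the maximum possible uptake, take no set percentage off it, and do not raise the dose.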